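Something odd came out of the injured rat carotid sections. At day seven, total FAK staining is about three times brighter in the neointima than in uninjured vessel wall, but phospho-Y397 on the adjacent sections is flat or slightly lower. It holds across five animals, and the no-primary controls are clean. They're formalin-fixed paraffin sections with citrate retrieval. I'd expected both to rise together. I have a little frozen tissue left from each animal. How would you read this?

I'd trust the rise in total FAK staining provisionally, but I wouldn't yet conclude that phosphorylation is flat. My first suspicion is phosphoepitope loss or poor retrieval. Phosphotyrosine can disappear within minutes before fixative penetrates, and citrate often retrieves it poorly. Clean no-primary controls don't establish either antibody's specificity, so the flat signal could simply be background.

It could also be real. Phosphorylation may have peaked earlier, or your total antibody, if C-terminal, may be detecting FRNK, so check its epitope. This C-terminal portion of FAK is transcribed from its own internal promoter, lacks Y397, inhibits FAK signalling and is induced in smooth muscle after arterial injury, so it would fit your result well.

The frozen tissue can separate these. Save a piece for RNA, then lyse injured and uninjured samples directly in hot SDS buffer with orthovanadate, and blot for pY397 and with a C-terminal FAK antibody, keeping the whole membrane. FAK runs near 125 kDa and FRNK at about 41 to 43 kDa. Increased pY397 implicates the staining, a strong small band suggests FRNK, and more full-length FAK with flat pY397 supports a lower phosphorylated fraction. A FAK cleavage fragment can look like FRNK on this blot, so check any small band by RT-PCR for FRNK's unique noncoding first exon. Bear in mind that whole-vessel lysate dilutes the neointima.

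Meanwhile, try Tris-EDTA pH 9 retrieval with a known positive and a phosphatase-treated section, and stain with an N-terminal or kinase-region FAK antibody, which won't detect FRNK. Quantify per cell too, since dense neointimal cellularity can inflate brightness.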